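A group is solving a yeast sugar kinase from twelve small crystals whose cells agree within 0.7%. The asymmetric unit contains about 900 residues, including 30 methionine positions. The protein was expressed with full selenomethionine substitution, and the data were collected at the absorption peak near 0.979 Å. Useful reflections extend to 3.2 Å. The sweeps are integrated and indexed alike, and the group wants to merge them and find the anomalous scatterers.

Anomalous differences arise because absorbing atoms scatter with a phase-shifted component, f″, which makes Friedel mates unequal. With N such atoms among P non-hydrogen protein atoms, contributions add like a random walk, giving

rms ΔF / rms F ≈ √(2N/P) × f″/6.7,

where 6.7 electrons represents an average protein atom.

For native sulfur at commonly used long wavelengths, f″ is below one electron and the ratio is about 1%. Residual scaling errors can then conceal the signal regardless of multiplicity. That is when one should merge everything with the local scaling and anomalous weighting of phenix.scale_and_merge before blaming the crystals.

These crystals, however, contain selenium measured at its peak, where f″ is at least about four electrons. Taking N = 30 and P ≈ 7,000 gives roughly 5.5%, comfortably above normal scaling residuals.

The group should therefore merge in AIMLESS as usual, keeping Friedel mates separate and making the standard checks for damage and non-isomorphism. They can then choose a cutoff in SHELXC, search for about 30 selenium sites in SHELXD, and proceed to density modification.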